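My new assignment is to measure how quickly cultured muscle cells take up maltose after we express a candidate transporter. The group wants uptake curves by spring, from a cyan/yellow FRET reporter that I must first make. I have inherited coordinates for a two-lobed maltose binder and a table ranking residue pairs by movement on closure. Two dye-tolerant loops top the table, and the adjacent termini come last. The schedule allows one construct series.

That table ranks only displacement, and its favourite sites have only carried dyes. Two whole proteins there could block closure and leave me without uptake curves. The bottom-ranked termini may do better, probably by turning the fluorophores relative to each other. So I'll attach donor and acceptor to the ends, screen all native and circularly permuted combinations with and without maltose, and select for repeatable, opposed peak changes. This preference rests on little comparative work, so I'll check for a responder early and switch to exposed loops if none appears.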